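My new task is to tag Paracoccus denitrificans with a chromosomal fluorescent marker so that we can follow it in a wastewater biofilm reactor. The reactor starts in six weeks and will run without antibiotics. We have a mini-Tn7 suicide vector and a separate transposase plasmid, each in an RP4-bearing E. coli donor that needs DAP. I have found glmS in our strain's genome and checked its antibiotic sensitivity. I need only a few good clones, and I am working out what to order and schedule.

I should include a conjugal helper strain in the very first mating and start a transposase-expressing recipient alongside it. Paracoccus is related to Rhodobacter sphaeroides, in which two RP4 donors alone can produce no integrants. A helper improves recovery there despite duplicating the donors' transfer functions. I cannot assume that either measure carries over, and pre-expression has support only in Rhodobacter, but I have little time for a failed round.

My order list therefore includes pEVS104 in a DAP-auxotrophic host and a pBBR1 plasmid constitutively expressing tnsABCD, with a marker different from my transposon's. I will begin moving the latter into Paracoccus as soon as it arrives.

For the first cross, I will wash everything and set it to OD600 3. To 1 mL of recipient I will add 200 µL of transposase donor, 400 µL of transposon donor and 400 µL of helper. After a spin at 4,000 × g, the cells go onto antibiotic-free DAP agar at 30°C. I will make several spots, try both four hours and overnight, and leave the helper out of one set to see whether it matters here.

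Each spot then goes into 1 mL of medium. I will spread dilutions and the concentrated remainder on selective plates lacking DAP, and count recipients on plates that also lack antibiotic. Dividing resistant CFU by total recipient CFU gives the frequency.

If that provides enough clones, I can drop the fallback. Otherwise, I will grow the pBBR1 strain under plasmid selection and mate in the transposon, so that transposase is waiting when it arrives. I will cure integrants by a day of unselected growth and patch about twenty, passaging longer if none has lost the plasmid marker.

Finally, I will check the junction by PCR, confirm that fluorescence persists without antibiotic, and compare growth with the parent in reactor feed.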